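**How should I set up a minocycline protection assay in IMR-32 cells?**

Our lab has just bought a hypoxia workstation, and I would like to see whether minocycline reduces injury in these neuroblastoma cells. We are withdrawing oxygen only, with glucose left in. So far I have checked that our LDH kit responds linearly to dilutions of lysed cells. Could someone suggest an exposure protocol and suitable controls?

**Accepted answer**

The standard move is to switch to serum-free medium, since serum carries LDH and binds drugs. Unfortunately, that can remove most of the hypoxic injury too. The likely explanation is that starved cells cut back on translation, saving enough ATP to survive on glucose. With healthy vehicle wells, even an excellent drug looks useless.

Set it up like this:

1. Keep the cultures proliferating, with no starvation period. Make up fresh growth medium with your normal supplements and the full 10% fetal calf serum. A smaller percentage may not be enough.
2. Give that medium roughly 15 hours under 95% N₂/5% CO₂.
3. Immediately before exposure, exchange the old medium for it, adding minocycline or vehicle. Use 500 µL per well in a 24-well plate.
4. Make your first run a drug-free pilot. Compare hypoxic and normoxic cells, each with and without serum, after 24, 48 and 72 hours. Pick a condition with obvious but partial injury over its normoxic partner. This may take a couple of days, possibly longer with high glucose or confluent cells.
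5. Report LDH release as 100 × (sample − blank)/(maximum − blank). The blank is the same medium without cells, which takes care of serum LDH. For the maximum, lyse separate wells from every condition with Triton, because they will have grown differently.
6. Add a 5 µg/mL cycloheximide group, where you should see protection. Confirm energy failure by measuring ATP relative to protein near 12 hours. A negative caspase-3 assay does not exclude this injury.

Take the pilot seriously. The serum effect is documented in just one neuroblastoma line, and labs using other cells disagree. In some glioma and lung cancer lines, less serum means more hypoxic death.

Should your cells stay intact, look at their serum supply and growth as well as possible oxygen leaks. Should minocycline protect them, assay protein synthesis, because it might simply be lowering their energy demand.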